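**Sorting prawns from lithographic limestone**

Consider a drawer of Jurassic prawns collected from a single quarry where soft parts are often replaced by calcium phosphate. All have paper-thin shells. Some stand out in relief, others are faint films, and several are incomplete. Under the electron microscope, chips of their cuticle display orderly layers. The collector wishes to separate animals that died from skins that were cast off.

The answer lies in the whole body. Decapods resorb inner cuticle before moulting, and intact lamination has accordingly been used to recognise lobster carcasses. A prawn's cast skin, however, may be as finely laminated as a corpse. Layering alone warrants "indeterminate" and nothing stronger. Observations are still few, so test any cuticle character on independently sorted specimens of your species.

Begin by confirming that muscle is normally preserved in similar prawns from the same beds. Only then is its absence meaningful. Look for it in ordinary light and at 365 nm, remembering that cuticle also glows. If a body looks empty, record emission spectra from several spots, each about one square millimetre, through a 410 nm long-pass filter. Scale each to its maximum and compare it with known muscle and cuticle from the quarry.

Muscle marks a carcass, and its verified absence in a well-exposed body marks a moult. Loss of the carapace from an otherwise articulated skeleton reinforces the latter verdict, given calm water and swift covering, since exposed corpses also lose carapaces. Leave doubtful fossils unassigned.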